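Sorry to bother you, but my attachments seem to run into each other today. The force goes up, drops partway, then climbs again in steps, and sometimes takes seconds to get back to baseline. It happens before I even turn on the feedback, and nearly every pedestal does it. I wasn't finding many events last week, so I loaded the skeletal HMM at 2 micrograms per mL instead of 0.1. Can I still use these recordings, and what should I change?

You almost certainly have too much HMM on the surface. At twenty times your previous loading, several molecules can reach the filament, and new ones bind before the others let go. That explains the staircases, the slow returns and nearly every pedestal being active.

I wouldn't use these recordings for single-molecule strokes, lifetimes or load dependence. Even the events that look isolated could involve two molecules, and picking them out biases you toward short attachments. Keep the files as small-ensemble data and as evidence that your protein pulls.

Make fresh chambers at 0.1, 0.2 and 0.4 micrograms per mL, since washing won't remove adsorbed HMM. Keep the incubation time and blocking identical, and test about twenty pedestals in each. Aim for one in five to one in ten being active, with events that start and end in single steps and have clear baseline between them. Most pedestals should be silent, so last week's loading may have been nearly right. Make the dilutions just before use in low-binding tubes, because very dilute HMM is easily lost to the walls.

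If events are still scarce, check the filament height before adding protein. Pull the dumbbell taut to a few pN, bring the pedestal up until it just touches the actin, back off slightly, and try several positions across its top. Today's crowded chamber is handy for finding that height, since almost any pedestal will respond once the actin is in reach.

If single events still last seconds at low density, suspect low ATP or dead heads. At 10 micromolar ATP, skeletal attachments should average a few tens of milliseconds. Remake the ATP buffer first, and if the sticking persists, spin the HMM with actin and millimolar MgATP and use the supernatant, allowing for ATP carryover.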